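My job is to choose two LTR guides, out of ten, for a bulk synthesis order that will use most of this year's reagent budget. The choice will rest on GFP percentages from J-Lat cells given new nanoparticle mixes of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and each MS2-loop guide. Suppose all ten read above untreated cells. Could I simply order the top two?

That reading wouldn't justify buying any of them. Excess MPH can light up this reporter without a targeting guide, so even my top two might be inactive. I'll build the mixes at 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide) and include a scrambled MS2-loop guide, formulated and dosed identically. If it lifts GFP above untreated cells, I'll cut MPH first and rerun the panel. The money goes to the two guides with the largest clear margins over scrambled, and if only one qualifies, I'll order only that one.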